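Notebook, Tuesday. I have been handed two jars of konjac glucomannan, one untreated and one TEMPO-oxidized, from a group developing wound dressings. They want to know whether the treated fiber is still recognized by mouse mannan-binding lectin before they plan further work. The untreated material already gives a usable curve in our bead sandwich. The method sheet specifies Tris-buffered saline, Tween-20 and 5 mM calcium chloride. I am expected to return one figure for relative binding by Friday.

I don't want that figure to rest on one calcium concentration. For the human lectin, 5 mM can make carboxylated mannan seem a poorer ligand than it does at 30 mM and above, where part of the gap closes. Having far more calcium than carboxylate is no protection. The evidence is narrow, though, and I have a different lectin and polymer, so I must test my own pair without borrowing a correction.

I'll dilute both fibers in 5, 30 and 100 mM calcium and carry each buffer through binding, rinsing and detection, with separate blanks and an excess-EDTA control. After subtracting background, I'll divide the treated concentration by the untreated concentration that gives an equal response short of saturation.

If that quotient is flat across the buffers, the usual comparison stands. If it drops while the untreated curve stays put, I'll find where it levels out and quote that value with the entire series. Since a dressing will meet wound fluid, I'll also measure near 1.2 mM free calcium and label that result as the physiological one.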